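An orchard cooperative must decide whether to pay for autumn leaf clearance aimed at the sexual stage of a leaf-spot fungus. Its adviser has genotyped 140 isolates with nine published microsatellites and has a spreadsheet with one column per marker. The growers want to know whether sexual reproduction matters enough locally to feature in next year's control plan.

Map the primers and keep one marker per overlapping group before clone-correcting and testing for random mating.

Each column records an amplified stretch of DNA. Overlapping stretches pass through meiosis together, so their between-isolate distances covary despite sex. Summing over marker pairs, r̄d = Σcov(j,k) / Σ√(var(j) × var(k)). With L markers of equal variance v, the denominator is vL(L−1)/2. Each perfectly redundant pair adds v to the numerator, so one among nine markers contributes 1/36, about 0.03. Permuting columns separately omits that contribution from the null distribution, so the growers could wrongly hear that their fungus is clonal.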